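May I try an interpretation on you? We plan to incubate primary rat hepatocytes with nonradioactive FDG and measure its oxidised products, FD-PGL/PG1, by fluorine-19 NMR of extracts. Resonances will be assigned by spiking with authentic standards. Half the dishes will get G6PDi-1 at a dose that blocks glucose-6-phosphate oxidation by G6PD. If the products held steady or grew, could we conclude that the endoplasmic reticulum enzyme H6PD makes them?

A referee would first query the resonance assignments, but your standards answer that. My concern is that you would eliminate an enzyme using a blocker validated on a substrate you aren't observing.

Elimination works only if the blocker really stops the observed reaction. A small change in the substrate may alter the drug's effect, and extra precursor or slower disposal can mask whatever inhibition remains. G6PD might thus keep making your fluorinated products while you placed the reaction in the wrong compartment.

So the conclusion wouldn't follow. In cancer cells given radiolabelled FDG, G6PDi-1 and DHEA can raise uptake and FD-PGL/PG1, yet it is G6PD knockdown that lowers the metabolite, with H6PD knockdown making little difference. The mechanism is unproven and not all laboratories agree. Hepatocytes at NMR concentrations may behave differently again, so test them directly.

Offer lysates 30 mM FDG-6-phosphate or glucose-6-phosphate with 0.6 mM NADP+, and follow absorbance at 340 nm with and without inhibitor. Then silence each enzyme separately in intact hepatocytes, blotting both to choose the timing, starting near 72 hours. Claim a role for H6PD only if its knockdown reduces the combined lactone and acid signal.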